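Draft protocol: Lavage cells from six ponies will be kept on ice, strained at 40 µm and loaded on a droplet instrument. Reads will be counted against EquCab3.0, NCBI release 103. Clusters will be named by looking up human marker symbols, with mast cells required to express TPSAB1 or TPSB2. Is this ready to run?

Comments: The naming step trusts a symbol to mean the same gene in two species. An imperfect annotation can give a gene an unrelated gene's name, so a search finds nothing although the transcripts were counted. In this reference, tryptase appears to be labelled RET. Your rule would probably reject real mast cells and leave you with an unexplained cluster expressing a receptor kinase. Replace it with these steps before running.

1. Identify mast cells by MS4A2, FCER1A, LTC4S, HPGDS and GATA2.
2. Rank their markers by fold change and inspect surprising names, starting with RET.
3. Extract that entry's protein from your reference and align it with human tryptases. Look for high homology, the catalytic histidine, aspartate and serine, and about 275 residues, against true RET's 1,100.
4. If it matches, and its expression coincides with MS4A2 and FCER1A, label it "tryptase (annotated as RET)".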